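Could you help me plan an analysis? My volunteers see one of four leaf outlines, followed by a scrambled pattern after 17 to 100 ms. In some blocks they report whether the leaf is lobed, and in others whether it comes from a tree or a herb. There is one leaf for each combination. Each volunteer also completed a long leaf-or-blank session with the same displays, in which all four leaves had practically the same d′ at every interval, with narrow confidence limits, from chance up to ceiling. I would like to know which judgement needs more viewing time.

You can compare the two accuracy curves directly.

Such a comparison goes wrong when the mask hides some items better than others and those items share an answer in one task. Volunteers can then give that answer whenever they see nothing, which raises their score in that task alone. Your leaf-or-blank session rules this out. The leaves are equally detectable for each person, including at the middle intervals where differences would show. An apparently empty display therefore says nothing about which leaf was there, and favouring either answer earns nothing.

Keep your displays as they are. For each volunteer, fit proportion correct against interval separately for the two tasks, with chance at 50% and a small allowance for lapses. Read off the interval that gives 75% correct, subtract one task's threshold from the other's, and report the mean difference across volunteers with its confidence interval.

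Describe the result as applying to these leaves and this mask, since the two judgements may rely on different features of the outlines.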